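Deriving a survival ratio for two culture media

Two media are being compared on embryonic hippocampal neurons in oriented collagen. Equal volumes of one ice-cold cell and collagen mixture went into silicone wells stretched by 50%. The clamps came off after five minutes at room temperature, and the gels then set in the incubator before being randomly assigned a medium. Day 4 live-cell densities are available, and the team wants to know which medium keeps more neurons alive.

Use the ordinary ratio of mean live-cell densities. Releasing a stretched mould after collagen sets can kill most neurons within three days, but these wells were released at five minutes, before setting, when even 50% stretch preserves survival.

If the starting density is n and a fraction s survives, the expected final density of these nondividing cells is L = ns. Both media share n, so L(A)/L(B) = s(A)/s(B). Calculate this ratio with a confidence interval, treating gels as replicates. A value above one favours medium A, and no recasting is needed.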